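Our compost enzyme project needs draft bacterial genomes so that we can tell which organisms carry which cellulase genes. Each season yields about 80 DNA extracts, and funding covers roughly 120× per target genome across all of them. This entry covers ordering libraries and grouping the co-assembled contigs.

1. For CONCOCT, start with 10–20 contrasting extracts. Using all 80 pushes coverage toward zero, where noise and pseudocounts corrupt its log profiles.
2. Map each extract separately, because differences among extracts distinguish genomes.
3. If all 80 are needed, give raw counts for contigs over 1 kb to MetaGen. Its multinomial mixture models sparse counts directly and gains from additional samples.
4. Before ordering, simulate both designs and compare precision and recall, because support for this advice is mixed and depends on the binner.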